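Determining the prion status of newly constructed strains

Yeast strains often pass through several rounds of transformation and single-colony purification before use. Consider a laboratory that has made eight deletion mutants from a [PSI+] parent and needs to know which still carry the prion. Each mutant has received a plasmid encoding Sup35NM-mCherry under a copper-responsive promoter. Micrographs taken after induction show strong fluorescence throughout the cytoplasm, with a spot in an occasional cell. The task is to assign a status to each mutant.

The natural first step is to label the evenly fluorescent mutants [psi-]. With this reporter, however, established [PSI+] strains usually look the same. The probable explanation is that proteolysis depletes the intact fusion and releases fluorescent fragments unable to enter aggregates. The mechanism is unproven, but the error can misclassify entire strains. Treat all eight as undetermined and proceed as follows.

First, and most importantly, replace the reporter with Sup35NM-GFP or, for red imaging, Sup35NM-TagRFP-T. Deleting PEP4 or PRB1, or adding MG132, does not restore mCherry foci.

Second, put the same construct into known [PSI+] and [psi-][pin-] strains. Induce them beside the mutants, for example with 50 µM copper sulfate, for the shortest time that produces clear foci in the positive. If that strain stays diffuse, no negative can be interpreted.

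Third, calculate the fraction of fluorescent cells with foci and compare each mutant with both controls. Count rings and rods separately, as they suggest new aggregation in [psi-][PIN+] cells.

Fourth, confirm each assignment. Look for SDS-resistant Sup35 by semi-denaturing agarose electrophoresis or, where a suitable nonsense marker exists, test for suppression that disappears after three passages on 4 mM guanidine hydrochloride.

To investigate the reporter itself, break both control strains with glass beads under non-denaturing conditions. Add SDS buffer at room temperature, because boiling destroys fluorescence. Run SDS-PAGE and scan the entire gel for fluorescence. Aggregates remain in the wells, while monomers and fragments migrate. In the positive strain, fainter wells and stronger fragment bands than with the GFP fusion suggest that cleavage is concealing aggregates.

A western blot cannot replace this scan, since it does not show which fragments glow. The TagRFP-T fusion is also heavily degraded, but its fragments appear to be dark. Biological activity is no guarantee either, as the mCherry fusion can still induce [PSI+].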